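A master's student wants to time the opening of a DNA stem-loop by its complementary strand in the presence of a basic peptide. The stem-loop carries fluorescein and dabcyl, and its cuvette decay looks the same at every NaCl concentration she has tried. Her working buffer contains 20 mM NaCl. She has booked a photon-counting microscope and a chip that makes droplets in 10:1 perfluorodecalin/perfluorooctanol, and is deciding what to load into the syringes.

**Question 1. Most people would first load the existing buffer, since salt seems irrelevant. What should she load, and why?**

She should start with 1 µM stem-loop and use 150 mM NaCl, 0.2 mM MgCl2 and 25 mM Tris at pH 7.5 in all aqueous syringes. Her cuvette has no oil-water interface, so it cannot warn her that low salt can distort the decay in these droplets. Raising the salt removes this distortion. One might expect charge screening to encourage adsorption and make things worse, but that predicts the wrong trend. The mechanism remains unsettled.

**Question 2. How will she know that the salt is sufficient?**

She must test it, because the recommended concentration comes from a single probe and carrier system. She compares both formats for stem-loop and annealed product, each with and without peptide, diluting peptide and DNA beforehand to prevent aggregation. Differences of about 0.03 in amplitude fractions, 10–20% in stem-loop lifetimes and 3% in duplex lifetime are reasonable. A joint fit should give a reduced chi-squared under about 1.1.

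Larger differences call for more NaCl in both formats. If they persist, or she needs low salt, she tries a better-passivating surfactant and repeats the comparison. She also verifies that the peptide still binds and that equilibrated samples look identical at several channel positions.

**Question 3. How does she then extract the kinetics?**

She divides distance by measured droplet speed to obtain reaction time. She finds the product fraction α from F = (1−α)F_start + αF_product, convolved with the instrument response, using fixed, validated references whose amplitudes each total one. The starting conformers must exchange much faster than they react.

Transient systematic residuals call for an intermediate fraction β, giving F = (1−α−β)F_start + β exp(−t/τ) + αF_product, with one τ for all curves. Longer stopped-flow recordings help distinguish a bright intermediate from true product.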